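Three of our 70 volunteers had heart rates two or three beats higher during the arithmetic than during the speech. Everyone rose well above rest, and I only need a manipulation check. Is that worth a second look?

No, that is ordinary variation. Some people find arithmetic harder than speaking, and two or three beats per minute is well within what breathing, movement and chance can produce. Everyone rose well above rest, so your manipulation worked.

Keep all three in, average heart rate across the speech and arithmetic (unless you preregistered something else), and report the mean rise from rest with its confidence interval and a paired t-test.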